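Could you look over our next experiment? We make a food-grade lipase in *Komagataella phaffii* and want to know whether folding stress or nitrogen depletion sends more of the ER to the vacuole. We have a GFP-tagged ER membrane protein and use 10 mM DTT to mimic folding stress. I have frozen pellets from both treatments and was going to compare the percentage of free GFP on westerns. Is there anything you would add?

I would base the comparison on microscopy of fresh cultures. DTT can suppress vacuolar proteolysis in budding yeast. If it does so in yours, reporter will arrive but stay full-length, and the westerns could invert your answer.

Introduce a red vacuole lumen marker, then image untreated, DTT-treated and nitrogen-depleted cells at matched times, starting at 12 hours. After removing background, find the share of each cell's GFP that lies in the vacuole. Subtract the untreated share and compare treatments on what remains. Uncut GFP still fluoresces, so it gets counted. This measure is unvalidated and affected by vacuolar acidity, so confirm a narrow difference by electron microscopy.

I wouldn't borrow the fission yeast approach of counting cargo-bearing autophagosomes in a fusion mutant. Under DTT, *Saccharomyces* takes ER into the vacuole without them, and your yeast might too.

I am extrapolating between species, so blot the cultures you image. High delivery with little free GFP would point to impaired degradation. A faint DTT band alone cannot settle the order.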